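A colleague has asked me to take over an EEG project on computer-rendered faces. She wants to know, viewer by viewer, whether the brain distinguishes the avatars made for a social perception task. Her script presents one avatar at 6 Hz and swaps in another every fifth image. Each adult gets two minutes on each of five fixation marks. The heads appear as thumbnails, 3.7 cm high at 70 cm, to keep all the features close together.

The thumbnails worry me because they cover only 3°. Even with photographs, that size leaves barely one viewer in seven with a significant identity response at all five marks, and it doesn't clearly cancel fixation effects. We could end up blaming the avatars for a display choice, reassured by a 6 Hz peak that survives almost regardless.

So I'll render the faces at least 8.2 cm high, or 6.7°, where detection for photographs reaches its plateau. Avatars may behave differently, which I can check by piloting that size and 8.5° alongside real portraits.

I'll keep marks on each eye, the nose, the mouth and just below the nasion. If time allows only one, the last is my best guess.

For every viewer and mark, I'll pool occipitotemporal channels and sum spectral windows around group-selected 1.2 Hz harmonics, omitting multiples of 6 Hz. I'll require z above 1.64 relative to roughly 20 surrounding bins, after removing the adjacent ones and two extremes. Comparing marks can wait until most viewers pass at all five.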